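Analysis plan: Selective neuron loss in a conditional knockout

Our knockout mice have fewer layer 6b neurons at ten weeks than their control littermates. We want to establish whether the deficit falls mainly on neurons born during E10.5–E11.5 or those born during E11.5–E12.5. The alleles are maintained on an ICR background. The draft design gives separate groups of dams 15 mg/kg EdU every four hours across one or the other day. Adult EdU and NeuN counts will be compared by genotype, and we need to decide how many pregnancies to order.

The later group would receive six injections during E11.5–E12.5 and then have to be born and nursed. That regimen can lose nearly all pups to stillbirth or abandonment, although it is workable one day earlier. Ordering extra dams would not rescue the genotype comparison, so the schedule must be amended first.

**Dosing.** Each ICR dam will cover one window, with the Cre transgene supplied by the sire. The later group will receive four intraperitoneal injections of 15 mg/kg, at noon on E11.5, 18:00, midnight, and 06:00, counting noon on the plug day as E0.5. The earlier group will retain six injections four hours apart.

**Animal numbers.** For the earlier group, we will divide the required number of pups by 0.6 to allow for about 40% loss, then allow for genotype frequency. Survival with four injections is not well quantified, so the later order will depend on pilot litters followed through nursing. We will record stillbirths, abandonment, and survivor genotypes. Heavy losses will prompt fewer, more widely spaced injections. We will not rely on reducing each dose, because drug toxicity and handling stress have not been distinguished.

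**Labeling check.** At birth, labeled subplate density should be roughly five to six times that of single-injection controls.

**Measurement.** At several matched rostrocaudal levels, we will count the 50 µm band above the white matter and calculate coverage as EdU-positive, NeuN-positive cells divided by all NeuN-positive cells. We will also report double-positive cells per millimeter of band, since the knockout changes the denominator.

**Comparison.** We will calculate the knockout-to-control density ratio within each window, with litter as the replicate, and compare those ratios. This compares each genotype with littermates given the same schedule. The windows will not be treated as exclusive or complete, even if their coverage totals 100%, because dividing progenitors pass label to later-born cells.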